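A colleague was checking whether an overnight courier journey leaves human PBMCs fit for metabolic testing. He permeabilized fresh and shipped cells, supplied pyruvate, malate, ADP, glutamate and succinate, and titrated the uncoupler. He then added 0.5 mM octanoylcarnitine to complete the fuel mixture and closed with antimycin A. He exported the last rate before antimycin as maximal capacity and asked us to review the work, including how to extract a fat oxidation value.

The exported rates should not yet be called maximal. Octanoylcarnitine added at that point can lower PBMC oxygen flux, and we cannot assume that fresh and shipped cells lose the same fraction.

The most useful repair needs no new blood. He should reopen each trace, select the uncoupled plateau before octanoylcarnitine and subtract the antimycin-resistant rate. That gives electron transfer capacity. These traces cannot supply fat oxidation capacity, and a downward step would not prove that shipping damaged that pathway.

For the next delivery, he should divide each sample. One chamber follows his existing order with octanoylcarnitine left out. The other stays coupled and receives ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Fat oxidation is the rate after cytochrome c minus the rate on low malate. He may then complete the substrates and uncouple, but must check that rate against the first chamber, with other substrates matched, before treating it as a maximum.

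Both chambers should next reach an uncoupled state with succinate, glycerophosphate and rotenone, with uncoupler titrated afresh because added substrate can change the dose needed. A mismatch may reveal underdosing. A match says nothing about NADH pathway inhibition, since rotenone has shut that route. He should also compare uncoupled and ADP-stimulated capacities on the same substrates. A clearly lower uncoupled value suggests inhibition, drift or a wrong uncoupler dose.

The inhibition is known only from example traces, so he should estimate it locally. Using antimycin-corrected readings just either side of a late injection, he can calculate 1 − (after/before) and compare it with the same quantity for vehicle.

If a shipment yields only one chamber's worth of cells, his main endpoint should decide the protocol. Getting both from one run requires validating early octanoylcarnitine in a few paired samples.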